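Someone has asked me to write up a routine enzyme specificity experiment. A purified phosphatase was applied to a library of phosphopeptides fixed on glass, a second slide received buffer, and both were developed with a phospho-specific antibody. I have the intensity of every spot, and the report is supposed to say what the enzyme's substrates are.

What else would lower the staining? Protein parked on a peptide would, and it could do so just as reproducibly as hydrolysis. These two slides can't separate the explanations. I'll request a matched dose of inactive mutant to test whether the drop needs catalysis, keeping overlapping hits open as possible trapped substrates. I also need a slide probed for the phosphatase itself, and HPLC evidence that the leading peptides become product in solution. Meanwhile, my report will say "candidate substrates with reduced antibody signal."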